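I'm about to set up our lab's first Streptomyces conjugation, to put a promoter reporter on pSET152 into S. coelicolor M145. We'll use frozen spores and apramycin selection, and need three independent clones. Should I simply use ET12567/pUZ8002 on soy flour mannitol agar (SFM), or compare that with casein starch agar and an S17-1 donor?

A first attempt staked on a single recipe can be a gamble, since a method worked out in one organism may fail in the next. With an untested Streptomyces, SFM may produce no exconjugants while casein starch agar succeeds, for no known reason, and a methylating donor may do far better.

That uncertainty requires a recipient whose preferences are unknown. M145 is new only to your lab. It is a standard recipient for this very protocol, and mates well on SFM. It also restricts methylated DNA, so there is a positive reason to choose ET12567.

Go with the simple plan. Heat the spores at 50 °C for ten minutes, mix with washed donors, and plate on SFM with 10 mM MgCl₂. After 16–20 hours at 30 °C, overlay with nalidixic acid and apramycin.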